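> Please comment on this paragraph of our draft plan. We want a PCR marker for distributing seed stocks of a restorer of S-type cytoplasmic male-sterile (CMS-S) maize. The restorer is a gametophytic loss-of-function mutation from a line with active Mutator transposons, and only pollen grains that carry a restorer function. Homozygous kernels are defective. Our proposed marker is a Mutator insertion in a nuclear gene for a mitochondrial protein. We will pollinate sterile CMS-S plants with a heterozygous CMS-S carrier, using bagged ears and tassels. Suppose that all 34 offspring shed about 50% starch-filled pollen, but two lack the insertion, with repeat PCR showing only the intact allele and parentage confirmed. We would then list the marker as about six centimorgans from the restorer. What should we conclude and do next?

Two out of 34 is indeed about six percent, but calling that a map distance assumes both plants inherited the original restorer without the marker. Let's see whether we know that. Stray pollen and a failed PCR are poor explanations given the parentage and repeat tests. Reversion of the cytoplasm to fertility should give nearly all filled pollen, so the 50% points to a nuclear restorer in each plant.

But must it be the same restorer? In an ordinary testcross, gametes function whatever their genotype, and new mutations are too rare to count. Here only restored pollen can sire anything, so any new restorer is selected along with the old one. Restoration can arise by loss of function, potentially in many genes, and the line has active Mutator. A new mutation in a sector of the father's tassel could supply both exceptions, and their pollen would look just like that of recombinants.

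A second, unlinked restorer present throughout the father fits poorly. About a third of the offspring would lack the insertion, and another third would shed 75% filled pollen. Excision is possible, but I know germinal Mutator excision to be rare, and it would have to leave the gene inactive while looking intact by PCR. That leaves recombination and a new restorer as the serious candidates. I can't confidently rank them, and the difference matters, because the insertion could still be the causal mutation.

The defective kernels let us distinguish them. I would pollinate each exceptional plant, or its restored progeny, with a verified carrier of the original restorer, and cross insertion-positive siblings the same way for comparison. Essentially all functional pollen will carry the original allele. If the exception carries that restorer too, about half the kernels should be defective. If its restorer lies in another gene, the kernels should be essentially normal.

For now, report the insertion in 32 of 34 restored offspring and leave out the six centimorgans. Normal ears would remove those plants as recombinants, whereas half-defective ears would support real separation and mean the marker alone cannot certify our seed.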